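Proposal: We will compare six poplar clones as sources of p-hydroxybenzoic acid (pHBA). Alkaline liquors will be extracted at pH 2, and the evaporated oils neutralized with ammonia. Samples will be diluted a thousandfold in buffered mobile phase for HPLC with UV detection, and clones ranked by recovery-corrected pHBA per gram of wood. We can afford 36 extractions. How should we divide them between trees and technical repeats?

Review: This workup gathers acids indiscriminately and then neutralizes them all, so it can leave much more salt than the target compound accounts for. Poplar oil can carry about four ammonium ions per pHBA, probably owing to other acids, and that makes it a poor concentrated feed for bacteria.

The harm, however, requires cells to be exposed. Your ranking comes straight from a chromatogram. The surplus ammonium may well be present, but after dilution in buffer it won't alter the pHBA peak, so no extractions need be spent on it.

Keep the workup. Sample five independent trees per clone, and use the six remaining extractions to repeat one tree from each. Randomize the processing order, average the duplicates, and treat the tree as the unit of analysis.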